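A hasty reader counts every mosquito with malaria cysts in its gut as a future carrier. In the heat, however, many of those infections never reach the salivary glands, so gut counts greatly exaggerate how many insects become infectious.

Similarly, a donor's B cells may answer the cytokine IL-13 with prompt STAT6 phosphorylation yet do little by the next day, because a truncated receptor permits the first response and suppresses later ones. Both measurements precede the step that fails.

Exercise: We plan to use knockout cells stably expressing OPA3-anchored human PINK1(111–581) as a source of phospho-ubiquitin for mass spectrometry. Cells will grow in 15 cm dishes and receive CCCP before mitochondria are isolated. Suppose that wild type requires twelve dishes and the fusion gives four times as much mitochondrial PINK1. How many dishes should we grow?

Solution: Answering "three" treats abundance, like cysts or early phosphorylation, as a guarantee of what follows, and so overstates yield. This fusion can leave ubiquitin and Parkin without detectable phosphorylation despite depolarization, probably because it skips the TOM import complex. Even twelve dishes might be wasted.

Findings vary between laboratories, with some reporting Parkin recruitment, so pilot before scaling. Compare the fusion with wild type, inactive D384A and HSP60-targeted PINK1(111–581), which has both better predictors of activity: TOM delivery and an intact helix from Ile111. Give vehicle or 10 µM CCCP for three hours, then choose the line and dish count from phospho-Ser65 ubiquitin per dish.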